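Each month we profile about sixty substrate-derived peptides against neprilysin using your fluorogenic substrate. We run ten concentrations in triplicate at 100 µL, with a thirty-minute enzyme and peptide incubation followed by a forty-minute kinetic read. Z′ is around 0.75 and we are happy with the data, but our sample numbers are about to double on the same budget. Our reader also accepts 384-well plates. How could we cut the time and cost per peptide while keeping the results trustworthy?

Move to 384-well plates at 25 µL, keeping your current concentrations. That cuts enzyme and substrate use per well by 75%, so twice as many peptides would need about half your present reagent. With ten points in triplicate and 32 control wells per plate, 120 peptides fit on eleven plates.

Once that works, switch to duplicates, which brings it down to about eight plates. Keep the ten concentrations, since coverage of the curve generally helps an IC50 more than a third replicate does, and repeat important peptides on another day from fresh dilutions. If many peptides are inactive, prescreening at two concentrations, such as 1 and 10 µM, saves more. If most are active, go straight to curves.

Use black, low-binding plates, spin them briefly, cover them during incubation, and reoptimise gain and read height. Adding 20 µL of enzyme and peptide followed by 5 µL of substrate is manageable with an electronic multichannel. Adsorption matters more in small wells, so try 0.01% Brij-35 if activity drops. If edge wells drift, fill them with buffer or increase the volume to 40 µL.

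To save time, incubate the next plate while the current one reads, staggering the starts so each gets thirty minutes. Refit some existing data using only the first fifteen to twenty minutes, and shorten the read if the IC50s and Z′ hold. Check that the reader still collects about ten time points per well on a full plate.

Before switching, run six to eight peptides spanning your potency range in both formats on two days. Look for Z′ above 0.5, ideally near your current value, and IC50s within about twofold with no consistent shift. Keep vehicle wells, no-enzyme blanks and a thiorphan curve on every plate, with substrate conversion below 10%. During this comparison, also try a ten-minute preincubation. Neprilysin can cleave substrate-derived peptides, so greater potency with the shorter incubation suggests degradation, while unchanged potency saves you twenty minutes per plate.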